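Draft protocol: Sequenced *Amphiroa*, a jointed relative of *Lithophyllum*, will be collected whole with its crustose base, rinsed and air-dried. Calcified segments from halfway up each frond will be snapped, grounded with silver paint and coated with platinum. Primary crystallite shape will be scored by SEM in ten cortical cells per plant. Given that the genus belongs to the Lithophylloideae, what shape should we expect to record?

Comments: Charging is the standard concern with carbonate, and your coating and grounding address it. Less obviously, a prediction about a whole group is being tested in just one kind of cell. Mineral formed by a single organism need not look the same everywhere, so ancestry alone cannot tell you what a given wall will show.

Kinship suggests rhomboids. Yet in *Lithophyllum* these are clearest in the hypothallus, and often look like irregular grains in the perithallus, for reasons that may involve dissolution. Your cortex is broadly comparable to perithallus, so you might record granules and wrongly call these plants exceptions. Jointed fronds may behave differently, and results for *Lithophyllum* itself vary by laboratory, so add this check:

1. Fracture the crustose bases of a few plants vertically, and locate the hypothallial cells that grew on the substrate.
2. Image the outermost wall between adjacent filaments face-on, excluding radial rods and the lumen lining.
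3. Compare several such cells with cortex from the same plant, and with hypothallus from a sequenced *Lithophyllum*.
4. If the base shows plates where the cortex shows grains, score the hypothallus throughout, and state the tissue with each result.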